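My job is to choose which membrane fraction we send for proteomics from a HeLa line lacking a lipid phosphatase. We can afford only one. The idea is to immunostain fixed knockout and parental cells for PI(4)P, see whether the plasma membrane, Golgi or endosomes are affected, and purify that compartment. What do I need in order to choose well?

I can only pick a compartment that my stain reveals. An antibody would miss the Golgi in saponin or the plasma membrane in digitonin, so the detergent could end up choosing our fraction. Fluorescent recombinant SNAP-P4C shows all three candidates together in HeLa cells. I will use its whole protocol, with warm paraformaldehyde and glutaraldehyde, 500 nM probe in 0.5% saponin on ice, and post-fixation, because the handling may be part of why it works. Then I will compare each pool with its parental counterpart and choose the fraction from those changes.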